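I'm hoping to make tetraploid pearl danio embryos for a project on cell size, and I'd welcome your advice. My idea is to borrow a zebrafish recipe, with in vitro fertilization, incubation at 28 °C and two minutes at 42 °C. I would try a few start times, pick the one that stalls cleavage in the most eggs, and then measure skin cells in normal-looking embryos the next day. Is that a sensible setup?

You're choosing by stalls, but you need healthy embryos. In zebrafish, stalled embryos that resume regular cleavage most often develop normally when shocked at 18 minutes, roughly as pronuclear fusion ends. That advantage hasn't been shown per egg, or in your species.

Stain unshocked eggs fixed every two minutes to locate the end of fusion. Then divide several clutches equally among starts at two-minute steps around it, plus the time that stalls most. Check ploidy by chromosome spreads, and choose whichever start gives the most normal tetraploids per egg treated.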